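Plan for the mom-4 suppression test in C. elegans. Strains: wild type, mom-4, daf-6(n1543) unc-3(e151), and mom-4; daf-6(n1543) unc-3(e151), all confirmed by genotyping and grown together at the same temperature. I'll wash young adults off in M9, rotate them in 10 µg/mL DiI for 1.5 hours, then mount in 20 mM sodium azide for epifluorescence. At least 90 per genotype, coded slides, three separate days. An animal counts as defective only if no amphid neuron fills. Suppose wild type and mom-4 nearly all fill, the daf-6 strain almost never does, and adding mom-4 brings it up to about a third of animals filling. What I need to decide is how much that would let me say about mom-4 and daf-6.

From the worm's side, the decisive events happen long before staining. The amphid channel forms in the embryo, and without normal daf-6 it becomes distorted, leaving the sensory cilia cut off from the outside. The young adult carries that anatomy into the M9 wash. During 90 minutes of swimming without food, dye enters neurons whose cilia are accessible. Azide then paralyses the animal, but the DiI is already in its membranes and remains there during scoring. Brief starvation and anaesthesia are unlikely to open a blocked channel, and both daf-6 strains experience them equally.

One possible concern is that unc-3 animals move poorly and might encounter dye differently. Rotation keeps them bathed, however, and unc-3 is present on both sides of the key comparison. It cannot by itself explain a rise from almost none to a third.

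The scoring threshold matters more for interpretation. One filled neuron makes an animal positive, so a third of animals filling need not mean that a third have normal amphids. Even so, the same lenient threshold yields almost no positives in the daf-6 strain, so the increase reflects real recovery of access. Recording filling on each side would show how complete that recovery is.

Finally, an unrelated variant could have accompanied mom-4 through the cross. It would need to be a substantial suppressor in its own right, which is much less likely than an effect of the mutation deliberately introduced. A second allele or transgenic rescue would secure the assignment.

The result would support saying that this mom-4 mutation partially suppresses the dye-filling defect of daf-6(n1543), restoring detectable uptake in about a third of animals while causing no evident defect alone. That is consistent with mom-4 acting in opposition to daf-6 during channel formation. It would not establish direct interaction, pathway order, the cell of action or normal channel structure, which would require cell-specific rescue, anatomy and further experiments.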